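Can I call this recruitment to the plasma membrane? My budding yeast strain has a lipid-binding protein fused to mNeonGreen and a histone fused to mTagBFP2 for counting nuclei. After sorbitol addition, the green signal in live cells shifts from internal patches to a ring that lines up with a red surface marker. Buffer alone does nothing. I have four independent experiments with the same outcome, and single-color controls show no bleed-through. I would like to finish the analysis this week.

Yes, you can analyze it as recruitment. What matters is which fluorophore produces the ring. When a yeast protein is fused to mTagBFP2, it can show an intermittent plasma membrane signal caused by the tag, and even a perfect match to a surface marker will not expose the error. A claim based on such a ring needs repeating with a different fluorescent protein.

Your ring comes from mNeonGreen. The mTagBFP2 is on a separate protein used only to count nuclei, and your controls show that its light does not enter the green channel. An internal reference like this is a suitable use for the blue tag.

Go ahead with the images you have. Code the filenames, choose a central section through each cell, and score green rings by one fixed criterion. For each experiment, divide the number of ringed cells by the number examined in the sorbitol and buffer samples. Show all four paired results alongside representative images, and state that sorbitol recruits the mNeonGreen fusion to the plasma membrane.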